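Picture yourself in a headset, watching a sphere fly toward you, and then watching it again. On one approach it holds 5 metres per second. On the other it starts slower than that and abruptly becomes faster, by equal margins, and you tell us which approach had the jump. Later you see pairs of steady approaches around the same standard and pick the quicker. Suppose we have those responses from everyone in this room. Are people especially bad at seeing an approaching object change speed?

Measure from the steady sphere's speed to the changing sphere's final speed, and divide by the steady speed. Write that down: (v_end − 5)/5. Fit accuracy against it, fit your other task against (v_test − 5)/5, and read both curves at the same percentage correct. Stay in world speeds for both, since retinal expansion is a different scale.

Why leave out half the jump? Because you can get the answer right without ever seeing it. If the sphere goes from 4.5 to 5.5, you need only notice that it finished faster than the one doing 5. That's a ten percent discrimination. Count the whole jump and you call it twenty. Divide by the starting speed and it's twenty-two. Even someone who really compares the changes, with perfectly ordinary sensitivity, looks about 1.4 times worse on the whole jump.

Now divide your rescored threshold by your ordinary one, and put a confidence interval around it. Suspect a deficit only if it's reliably above one. Do people actually compare endings? The evidence is modest, and matching thresholds won't prove it. To check, vary the base speeds until endings are useless, and see whether performance suffers.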